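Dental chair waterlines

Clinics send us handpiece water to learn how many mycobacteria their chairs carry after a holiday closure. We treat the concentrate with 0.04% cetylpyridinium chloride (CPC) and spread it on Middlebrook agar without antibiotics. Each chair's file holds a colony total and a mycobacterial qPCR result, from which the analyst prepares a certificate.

1. Run heterotrophic plate counts, because idle tubing can harbor so many bacteria that CPC survivors take over. Thousands of CFU/mL are a rough, unvalidated warning.
2. Identify a random tenth or more of the colonies by MALDI-TOF, even when qPCR is high. DNA in the water cannot show what grew.
3. Multiply each total by that sample's mycobacterial fraction, since the busiest plates may be over 90% other organisms.
4. Certify both figures. Mark low adjusted counts with high qPCR as compromised, because overgrowth can hide mycobacteria.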